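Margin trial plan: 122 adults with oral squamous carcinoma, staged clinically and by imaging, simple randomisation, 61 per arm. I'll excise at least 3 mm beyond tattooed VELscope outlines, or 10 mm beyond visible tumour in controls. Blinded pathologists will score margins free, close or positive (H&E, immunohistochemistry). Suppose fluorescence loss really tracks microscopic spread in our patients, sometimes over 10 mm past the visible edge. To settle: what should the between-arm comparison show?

Normal mucosa fluoresces green under blue light, while neoplastic tissue looks dark as its metabolism changes and stromal collagen breaks down. Cutting 3 mm beyond that outline goes wider than the control excision wherever loss extends more than 7 mm past visible tumour. Where spread exceeds 10 mm, the control cut passes through disease and the guided cut should clear it.

Could chance imbalance in site, stage or grade create or hide this? With 61 per arm, a common feature will typically differ by roughly 5 to 10 percentage points. Even if it raised positive-margin risk by 20 points, that would shift the comparison by only 1 to 2 points, in either direction, and the confidence interval already allows for such chance.

The VELscope arm should therefore have fewer positive mucosal margins, with those cases becoming free or close according to the clearance achieved. Deep margins should be similar, since the light assesses only superficial tissue. The size and statistical significance of the gain will depend on how often spread outruns the standard cut.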